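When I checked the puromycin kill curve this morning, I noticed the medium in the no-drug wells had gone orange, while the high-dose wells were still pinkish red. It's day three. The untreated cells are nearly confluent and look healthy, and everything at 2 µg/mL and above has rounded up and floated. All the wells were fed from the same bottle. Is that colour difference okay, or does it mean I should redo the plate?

That colour difference is fine, and there's no need to redo the plate. Your nearly confluent cells are producing lactate and CO2, which turn phenol red orange, while the dead cells leave the medium near its starting colour.

To finish the curve:

- Change the medium today, keeping the same puromycin concentrations, and repeat every two to three days.
- Look for attached survivors once the floaters are gone, especially around the well edges.
- Score again at days five to seven, and choose the lowest concentration that leaves no live cells. That looks like 2 µg/mL so far, though a lower dose may catch up.

Use a similar cell density for the real selection, since crowded cells die more slowly, and include an untransfected well with drug so you can see when selection is complete.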